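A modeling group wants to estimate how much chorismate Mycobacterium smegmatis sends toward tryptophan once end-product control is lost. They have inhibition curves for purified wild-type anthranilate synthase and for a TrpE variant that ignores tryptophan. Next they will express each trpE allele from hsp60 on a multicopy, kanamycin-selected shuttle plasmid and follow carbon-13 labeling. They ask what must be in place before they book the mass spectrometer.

The estimate requires verified strains, so consider how a clone arises.

A colony appears only if a cell takes up a plasmid and tolerates its expression. Because hsp60 is active in E. coli, DH5α must tolerate TrpE. Tryptophan restrains the wild-type enzyme but not the variant, which could drain chorismate or accumulate anthranilate. Rich medium cannot restore that restraint, and leaving out the partner subunit does not ensure inactivity. Thus the wild type may clone while the variant never does, however many colonies are picked.

It follows that the intermediate host should be dropped. Desalt directional ligations and electroporate them into M. smegmatis (0.2 cm, 2.5 kV, 25 µF, 1,000 Ω). Uptake is inefficient, so plate everything on 25 µg/mL kanamycin. Verification must also avoid E. coli, so use junction PCR, then digest and sequence amplicons spanning promoter and insert. Book the instrument once the variant shows reduced fluoro-anthranilate susceptibility in tryptophan-free medium.

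Toxicity is inferred, and the bypass is extrapolated from BCG. Parallel DH5α transformations yielding only wild-type clones would support this reasoning.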